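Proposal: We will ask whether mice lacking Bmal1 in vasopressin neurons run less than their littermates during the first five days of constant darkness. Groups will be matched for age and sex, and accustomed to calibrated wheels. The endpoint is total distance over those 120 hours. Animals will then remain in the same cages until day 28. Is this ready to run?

Review: A fragile clock followed through a single behaviour gives me pause, because its apparent survival can vary with the assay and the stretch of record scored. These mutants can lose their wheel rhythm after 10–20 days in darkness, although they usually keep a weak one in the home cage. The loss is unexplained and inconsistent between laboratories, so a claim about lasting rhythmicity would need checking with late windows and a second readout.

Your endpoint, however, is complete on day five. The mice may well become arrhythmic in their third week, but that cannot change how far they ran in their first. Running itself is also the quantity you want, so the wheel is the right instrument. Proceed as written, summing each animal's distance and comparing the genotypes.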